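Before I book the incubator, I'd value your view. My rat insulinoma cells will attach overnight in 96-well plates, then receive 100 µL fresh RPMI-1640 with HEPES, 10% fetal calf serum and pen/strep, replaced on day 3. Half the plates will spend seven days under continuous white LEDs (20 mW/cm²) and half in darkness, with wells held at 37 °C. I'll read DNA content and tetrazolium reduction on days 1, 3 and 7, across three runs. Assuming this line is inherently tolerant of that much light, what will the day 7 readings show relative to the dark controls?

I'd expect both readings to be far below the dark controls by day 7, possibly near background, even if the cells themselves tolerate light.

The trouble is the medium. RPMI contains riboflavin, which absorbs the blue part of white LED light and drives oxidation of tryptophan, tyrosine and especially HEPES, producing hydrogen peroxide. Is your dose enough to matter? At 20 mW/cm², you deliver about 1,700 J/cm² daily, so hours of exposure should cause appreciable damage. Serum offers some protection, but standard RPMI has no pyruvate to scavenge peroxide, and insulinoma cells generally have little catalase. The day 3 change just supplies fresh riboflavin. A gap will probably appear by day 1 and then widen, looking like direct growth inhibition by light.

Before booking, illuminate cell-free medium and feed it to cells kept dark, with and without catalase, alongside medium incubated in darkness. For the main experiment, I'd use bicarbonate/CO₂ buffering without HEPES, minimise riboflavin and change the medium daily in both arms, then repeat that transfer check.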